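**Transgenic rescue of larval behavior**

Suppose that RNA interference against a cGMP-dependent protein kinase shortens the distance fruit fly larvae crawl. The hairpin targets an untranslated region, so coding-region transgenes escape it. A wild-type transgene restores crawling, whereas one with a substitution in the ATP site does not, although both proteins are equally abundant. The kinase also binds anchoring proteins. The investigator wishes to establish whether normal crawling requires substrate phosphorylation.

Inactivate the kinase through several different domains before drawing a conclusion. An ATP-site substitution can alter conformation or partner binding without lowering abundance, so relying on it alone favors the verdict that phosphorylation is needed. A second change in the same pocket may have the same side effect.

The most useful addition is a single substitution at a residue that touches cGMP, chosen to block activation while sparing contacts between domains. Also prepare a fragment that lacks the kinase domain but retains the entire interaction region. Express all transgenes at matched levels in the depleted background, assay their kinase activity, and tabulate it against crawling distance.

One verified inactive variant that restores crawling argues against a catalytic requirement, however many others fail. Examine such a variant closely, because a cGMP-site mutant retains its catalytic site and may have basal activity that a bulk assay misses. Rescue by the fragment in a null background would be firmer evidence. If every variant fails, a requirement is more likely, though still unproven.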